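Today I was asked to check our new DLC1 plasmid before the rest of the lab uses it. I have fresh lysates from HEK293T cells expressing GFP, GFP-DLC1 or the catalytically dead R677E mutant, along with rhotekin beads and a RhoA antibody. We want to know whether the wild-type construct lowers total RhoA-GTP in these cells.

Could a lysate hide the effect? It can in primary endothelium, where DLC1 can block thrombin-induced Rho activation at the basal membrane without lowering the total. That calls for imaging an active-Rho sensor by total internal reflection fluorescence. But these are HEK293T cells, where pull-downs do detect DLC1's inhibition, and the total is what we want.

I will run the usual assay. I will incubate equal amounts of lysate with the beads, wash, blot bound and input RhoA, and compare the bound-to-input ratios across constructs, repeating with independent transfections.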